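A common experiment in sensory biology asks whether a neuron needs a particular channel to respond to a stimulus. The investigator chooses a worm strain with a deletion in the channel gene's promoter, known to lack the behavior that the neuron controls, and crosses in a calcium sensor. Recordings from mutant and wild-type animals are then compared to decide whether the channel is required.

The deletion lies in a promoter, so the neuron may retain gene function despite the behavioral defect. Image a true null alongside it, and score each response phase against its own baseline, since averaging can cancel opposing changes. In the C. elegans neuron AFD, the late calcium rise during CO2 is enhanced in the promoter mutant tax-2(p694) but absent in the null tax-2(ot25). Neither loses the entire response. The null also weakens the gcy-8 promoter, so sensors driven by it need longer exposures, with wild-type controls at matching settings.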